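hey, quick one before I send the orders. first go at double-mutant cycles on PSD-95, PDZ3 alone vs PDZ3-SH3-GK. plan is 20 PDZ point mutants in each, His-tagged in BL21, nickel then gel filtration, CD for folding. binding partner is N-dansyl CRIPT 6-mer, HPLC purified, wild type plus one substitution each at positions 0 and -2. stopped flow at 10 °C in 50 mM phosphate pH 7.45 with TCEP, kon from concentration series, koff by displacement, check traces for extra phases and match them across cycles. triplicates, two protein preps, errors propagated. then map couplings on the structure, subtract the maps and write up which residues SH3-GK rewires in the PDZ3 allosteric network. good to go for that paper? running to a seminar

Can one labelled 6-mer tell you what SH3-GK rewires? Every coupling includes the ligand and its dye, so the differences might belong to that particular complex. Logic goes no further, but there is some experimental evidence that lengthening the peptide can erase strong couplings and make the maps more alike, with little change in affinity. How widely this holds is uncertain.

I'd add a length control. First, order natively extended N-dansyl CRIPT 15-mers: wild type and your two substitutions. Next, map both constructs with the 6-mers. Then repeat the cycles you want to interpret, plus about three near-zero ones, in both constructs with the 15-mers, matching kinetic phases. Finally, subtract the maps separately for each length. Claim rewiring only where a difference above roughly 0.3 kcal/mol persists with both.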